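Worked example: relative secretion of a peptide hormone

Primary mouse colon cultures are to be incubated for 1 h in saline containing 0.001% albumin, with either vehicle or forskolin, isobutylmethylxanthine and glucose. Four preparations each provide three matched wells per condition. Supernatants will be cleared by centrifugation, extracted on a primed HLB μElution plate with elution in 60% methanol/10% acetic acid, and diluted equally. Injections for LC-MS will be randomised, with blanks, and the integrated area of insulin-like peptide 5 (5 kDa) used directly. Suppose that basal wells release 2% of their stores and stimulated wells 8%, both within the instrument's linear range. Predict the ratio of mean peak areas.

Matched wells begin with approximately equal hormone stores, so the amounts released are in the ratio 8:2. Within the linear range, peak area is proportional to the amount released multiplied by the fraction recovered and the dilution factor.

Without an internal standard, could extraction losses distort the comparison? To do so, recovery would have to differ systematically between basal and stimulated samples. Both are in the same saline and albumin and pass through the same procedure. The albumin, at 10 μg/ml, and the small amounts of stimulants are a light load for the sorbent, while the hormone is present only in traces. Recovery should therefore be similar and cancel in the ratio. Random differences between extraction wells add scatter, which largely averages out over twelve wells per condition, and randomised injection keeps instrument drift from favouring either group.

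With a common recovery r and equal dilution, the ratio is (0.08 × r)/(0.02 × r) = 4. The stimulated mean peak area should be about four times the basal value.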